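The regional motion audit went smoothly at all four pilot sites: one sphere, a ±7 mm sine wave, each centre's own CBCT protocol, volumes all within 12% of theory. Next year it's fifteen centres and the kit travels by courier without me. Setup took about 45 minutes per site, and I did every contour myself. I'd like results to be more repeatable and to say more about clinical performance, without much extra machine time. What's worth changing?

I'd put most of the effort into taking the operator out of the result, then add two more demanding breathing traces.

1. Automate the analysis. Collect the DICOM files centrally and run one script, with thresholds set relative to sphere and background intensity. Try it on the pilot scans to see how much of the 12% was contouring.
2. Add a static scan, which separates imaging and segmentation errors from motion effects.
3. Report envelope length and centre position as well as volume, since these relate directly to margins and setup.
4. Keep the sine wave at a fixed period, say 4 seconds, and add a patient-like trace of about 15 mm peak to peak. Irregular breathing exposes undersampling, especially on fast CBCT.
5. Where centres use fast CBCT (about 6 seconds), add a large exhale-weighted trace, such as cos⁶ at 30 mm peak to peak for a 20 mm sphere. Few projections catch inhale, so the envelope can collapse to nearly the static volume. The threshold may vary with sphere and scanner, so check yours against a 60-second scan.
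6. Have local staff match to a supplied reference CT after a known offset that they aren't told. Their couch shifts are your most clinically relevant result.
7. Make the kit hard to misassemble, with a keyed insert, locked motion programs, a photo guide and a travel check against a ruler on arrival.

Keep each centre's own protocol, but record scan duration and reconstruction settings. The extra scans should add 15 to 20 minutes. Before launch, courier the kit to one pilot site and let them run it unaided, with three repeat scans to help set tolerances.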